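Bright probes probably get too much weight when the IterPLIER algorithm estimates a gene's expression. Its estimated changes exceed those that a companion algorithm gives for the gene's individual segments. Subtract one from the other, and segments of a rising gene seem to have been spliced out.

A blot can mislead in a related way. For reasons unknown, the inhibitor CHIR99021 can reduce the amount of the enzyme it targets. If that total halves while the phosphorylated form holds steady, their ratio doubles. In both cases, the apparent finding comes from the baseline.

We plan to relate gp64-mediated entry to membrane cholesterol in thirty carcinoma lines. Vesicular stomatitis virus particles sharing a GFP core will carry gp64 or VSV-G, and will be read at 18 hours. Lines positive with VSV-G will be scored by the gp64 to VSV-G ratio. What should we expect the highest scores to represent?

This score also has a baseline that can change independently, and a shrinking baseline looks just like a growing response. VSV-G occupies the position of the gene estimate or the enzyme total. Imagine two lines with identical gp64 entry and core activity, one admitting VSV-G tenfold less well. It scores ten times higher. Top scores may therefore mark poor VSV-G entry, and any link to cholesterol could belong to the control.

The extreme cases would never be scored at all. Yet a line that fails VSV-G can admit another glycoprotein efficiently, probably because only VSV-G entry is obstructed. Test both stocks everywhere, adding a broadly active control that uses another receptor. Retain lines where any envelope reproducibly exceeds background. At unsaturated doses, compare each stock with itself on a fixed susceptible line, and plot each against cholesterol separately.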